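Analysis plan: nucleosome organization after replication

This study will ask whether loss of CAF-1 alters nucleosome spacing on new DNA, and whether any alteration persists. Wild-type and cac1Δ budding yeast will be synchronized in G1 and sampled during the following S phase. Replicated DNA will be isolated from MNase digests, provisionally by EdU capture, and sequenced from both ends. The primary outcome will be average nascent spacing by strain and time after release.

Data will enter the primary analysis only if the label leaves replication undisturbed in both strains. Identical treatment is insufficient, because EdU conditions that work in wild type may cause checkpoint activation and severe S phase disruption in cac1Δ. Support for this is qualitative, but such stress would be confounded with the assembly defect we intend to measure.

Before collecting chromatin, we will release each strain in the presence and absence of the intended EdU dose. We will track DNA content by flow cytometry and, where feasible, Rad53 phosphorylation by immunoblot. Each labelled culture will be judged against its own unlabelled counterpart. Because cac1Δ ordinarily has near wild-type replication timing, an equal delay in both mutant cultures will prompt a review of the strain and synchronization.

If isotopes are required, both strains will be grown at 30°C in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Alpha factor arrest will last 90 minutes in heavy medium and 60 minutes in light, with release into light medium at 23°C. Timed samples will be fixed with formaldehyde and digested with MNase. Purified DNA will be banded in CsCl (1.4 g per gram of buffer) by successive spins at 65,000 rpm for 50 hours, 50,000 rpm for 18 hours and 28,000 rpm for 3.5 hours.

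Under that design, spacing in replicated heavy-light DNA will be measured relative to unreplicated heavy-heavy DNA from the same digest and confirmed from dinucleosome lengths. We will plan for roughly threefold lower enrichment than with EdU, and the analysis window will exclude the youngest chromatin, which this method misses.

The label will be chosen before any libraries are made. We will retain EdU if neither strain shows a label-dependent delay or checkpoint response. Otherwise, we will retest at reduced exposure, adopting that exposure if both strains pass and moving both to isotopes if either fails.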